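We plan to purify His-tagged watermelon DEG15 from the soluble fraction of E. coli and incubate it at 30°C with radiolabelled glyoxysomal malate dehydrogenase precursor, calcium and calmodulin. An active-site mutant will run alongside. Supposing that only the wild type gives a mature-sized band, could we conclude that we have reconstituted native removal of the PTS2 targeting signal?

Your claim would rest on where one substrate gets cut. That position can be set by the substrate itself: if one stretch is especially vulnerable, quite different proteases leave the same fragment.

The malate dehydrogenase junction is known to be such a stretch. An unrelated cysteine endopeptidase cuts it correctly, as does DEG15 acting as a general protease. Your mutant would show whose active site did the cutting, but you could still be crediting a batch with specificity that it lacks.

So you could conclude only that the enzyme is proteolytically active. To claim native processing, incubate fresh enzyme with thiolase and glyoxysomal citrate synthase precursors for three hours and overnight. Require discrete mature-sized products from both, absent from the mutant and buffer-only lanes. Be prepared for soluble bacterial DEG15 to process neither, even with calcium and calmodulin.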